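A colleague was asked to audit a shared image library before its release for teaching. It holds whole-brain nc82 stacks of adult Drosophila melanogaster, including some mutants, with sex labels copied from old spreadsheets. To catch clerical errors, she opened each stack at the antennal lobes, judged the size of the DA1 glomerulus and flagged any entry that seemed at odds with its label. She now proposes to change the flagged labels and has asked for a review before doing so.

Rescore the whole library from the protocerebrum before changing any label. DA1 is larger in males, but glomerular comparisons can be wrong often enough that, in a mostly correct library, false alarms outnumber real clerical errors. The strongest differences lie in regions that cut across the named compartments. Together the male-enlarged regions are about 40% bigger, and although it took registration to discover them, they are easy to see in raw stacks.

1. Obtain separate brains of certain sex and compare single slices at the same depths until the differences are familiar.

2. Begin each brain with the three strongest cues. The ring surrounds the mushroom body peduncle and is expanded in males. The arch crosses the dorsal protocerebrum above the central complex and is thicker in males. The lateral junction, where the two meet, is also larger.

3. Check for male enlargement of the pars intercerebralis region at the dorsal midline.

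4. Consult DA1 and the medial tips of the gamma lobes for support. Give little weight to female-enlarged regions, whose differences are smaller and less consistent.

5. Take a blind test on fresh known-sex brains. Good preparations should yield close to 100%, but that expectation rests on one laboratory's experience and needs confirming locally. If errors are more than occasional, check landmarks, dorsal damage and antibody penetration. Even staining takes two to three days at 4°C in each of the primary and secondary antibodies.

6. Score the library with its labels hidden, marking damaged or unevenly stained brains as unverified. Then compare the calls with the spreadsheets.

7. Look up the genotype before correcting a mismatch. These features reflect sexual differentiation, so chromosomal females that are mutant for transformer or express male Fruitless look male. Record their appearance and chromosomal sex separately.

Any remaining mismatch in a well-stained wild-type brain is good grounds for correcting the entry.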